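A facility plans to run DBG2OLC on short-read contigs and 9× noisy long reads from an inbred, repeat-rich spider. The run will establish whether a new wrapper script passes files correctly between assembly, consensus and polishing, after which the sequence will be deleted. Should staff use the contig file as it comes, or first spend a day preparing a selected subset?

Residual base errors would ordinarily be the concern, but nobody will use this sequence.

The plan does accept every available landmark for matching reads, and landmarks shared by unrelated regions can confuse the matching. In DBG2OLC, collapsed repeats probably do this. For a genome meant to be kept, one would plot depth against length and remove very short contigs and those outside the single-copy band, which can improve both length and contiguity.

Such a loss matters only when the answer depends on assembly quality. This assembly may well be fragmented, but its files will have the same formats and travel through the same stages. The script's handling of them is tested either way.

Staff should use the contig file as it comes, run the wrapper, and confirm that each stage reads the preceding output and finishes normally.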